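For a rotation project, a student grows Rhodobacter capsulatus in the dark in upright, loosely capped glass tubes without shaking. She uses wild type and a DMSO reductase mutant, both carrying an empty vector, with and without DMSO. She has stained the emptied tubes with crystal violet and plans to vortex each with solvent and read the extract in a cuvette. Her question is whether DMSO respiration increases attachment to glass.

**1. She should first photograph and score each tube's base and its band at the liquid line separately. Why must this precede vortexing?**

Vortexing irreversibly pools two populations. A standing tube has an aerated surface and an oxygen-poor base, and attachment driven by DMSO may occur mostly at the base. She should compare the strains' responses there.

**2. Suppose the base holds one fifth of the untreated stain and doubles with DMSO, while the band stays constant. What would the cuvette show?**

The total changes by 1 + f(k − 1), where f is the base's starting share and k is its fold change. That gives 1.2-fold, which tube-to-tube scatter could easily obscure. A responsive wild type might thus resemble an unresponsive mutant.

**3. Which cultures should she add next time?**

She needs both strains without plasmid, each with and without DMSO. An empty vector can enlarge the band, so giving it to both strains may mask their difference. Whether this happens in Rhodobacter is uncertain, and comparing bands with and without vector will tell her.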